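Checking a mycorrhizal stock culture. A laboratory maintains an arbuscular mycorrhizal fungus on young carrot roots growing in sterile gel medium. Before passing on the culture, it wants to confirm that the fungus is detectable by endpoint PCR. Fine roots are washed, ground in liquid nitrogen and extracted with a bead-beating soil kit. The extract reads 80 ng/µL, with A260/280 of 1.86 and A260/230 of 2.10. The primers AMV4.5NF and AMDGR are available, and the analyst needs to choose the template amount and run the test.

Absorbance becomes misleading when compounds from phenolic-rich tissue, such as mature coffee roots, accompany the DNA. They depress the ratios and inflate the concentration, and may lead an analyst to discard a kit extract that would have amplified. Here both ratios are in the range expected for clean nucleic acid. There is no sign of that interference, so the reading can be used in the ordinary way, with no additional cleanup.

1. Calculate the dilution for a working concentration of 20 ng/µL. Dividing 80 by 20 gives a factor of four, so mix 10 µL of extract with 30 µL of nuclease-free water.
2. Prepare 25 µL Taq reactions containing 1 µM each of AMV4.5NF and AMDGR. Include 2 µL of the diluted extract, which supplies about 40 ng of combined root and fungal DNA.
3. Prepare a no-template control with water to reveal contamination. If known fungal DNA is available, use it as a positive control to show that the reagents work.
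4. After the initial denaturation recommended for the enzyme, run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
5. Separate the products on a 2% agarose gel beside a 100 bp ladder. Score a distinct band near 300 bp as positive, provided the no-template control is blank. Faint, much smaller products are probably primer dimers.
6. If the sample gives no band but the positive control works, repeat with more and less template. Spike another reaction with amplifiable DNA, since amplification of the spike points to scarce target and its failure points to inhibition.

Report the result as detected or not detected. Band brightness does not measure the extent of colonisation, and the product must be sequenced if its identity needs to be confirmed.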